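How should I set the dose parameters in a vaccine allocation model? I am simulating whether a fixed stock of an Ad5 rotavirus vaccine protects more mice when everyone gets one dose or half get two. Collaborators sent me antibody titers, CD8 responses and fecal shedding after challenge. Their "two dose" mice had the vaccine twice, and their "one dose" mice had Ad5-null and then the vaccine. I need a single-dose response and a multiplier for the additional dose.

Both parameters require mice whose first injection was buffer. Your simulated single-dose animals have never seen Ad5, whereas the real ones had. That history usually lowers, and can eliminate, antibody and CD8 responses to an antigen subsequently carried by the same vector. Your baseline is thus probably too low and your multiplier too high, tilting the model toward giving half the mice two doses.

Here is what to ask for and how to use it.

1. Have four arms run together, with dose, route and schedule matched. A gets vaccine twice, B gets buffer and then vaccine, C gets Ad5-null and then vaccine, and D gets buffer twice. B is the crucial addition, and it cannot be reconstructed from your spreadsheet.
2. Request anti-vector titers to show that the first exposure took. Ask whether the insert has a known CD8 epitope in their strain, since otherwise a blank assay may be uninformative.
3. Average the log10 titers in each arm. Your single-dose titer is 10^B, and your multiplier is 10^(A − B). Derive protection from shedding in A and B relative to D.
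4. Calculate C − B for the vector's influence and A − C for the antigen's. Together they equal A − B.
5. Give C − B its own confidence interval and two-sided test for each of antibodies, T cells and shedding, because they need not move together. If C performs about as well as A and both surpass B, much of the advantage may come from vector exposure.
6. Flag values below detection. Undetectable shedding in A and C does not justify assigning them equal efficacy.
7. Rerun the simulation across the parameter intervals to see whether the preferred allocation changes.

Avoid borrowing a correction factor. Prior vector sometimes boosts antibodies, notably to epitopes displayed on fiber and, through an unknown mechanism, to Friend virus antigens. Different labs have reached different answers, so verify the sign of C − B in this system, and do not carry it over to people or other vectors.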